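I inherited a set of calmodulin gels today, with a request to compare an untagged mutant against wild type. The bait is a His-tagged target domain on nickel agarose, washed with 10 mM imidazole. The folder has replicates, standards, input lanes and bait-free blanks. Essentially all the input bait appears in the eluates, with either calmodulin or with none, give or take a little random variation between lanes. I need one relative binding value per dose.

Can I use the bait band to correct for loading? That goes wrong when imidazole strips bait and bound prey helps retain it, because the division then erases some of the binding difference. I would have to compare blank-subtracted prey at fixed input instead.

Here, though, the bait already comes back in full without calmodulin, so binding has no loss to prevent. I will normalize as usual. For each lane I will calculate (pmol calmodulin − matching blank) / pmol recovered bait, then divide mutant by wild type at each dose and average the replicates.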